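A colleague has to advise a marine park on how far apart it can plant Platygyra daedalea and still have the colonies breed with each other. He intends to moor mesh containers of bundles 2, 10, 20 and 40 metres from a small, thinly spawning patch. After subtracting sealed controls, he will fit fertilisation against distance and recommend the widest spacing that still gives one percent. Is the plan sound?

That curve could recommend planting colonies too far apart to exchange any sperm. Bundles of this coral can fertilise themselves at low levels inside mesh while sealed controls remain empty of embryos, a mismatch whose cause is unresolved. Selfing needs no neighbour, so one percent at 40 metres could mean no outcrossing at all.

He should fit the curve to outcrossed fertilisation. That means keeping one donor per container, sampling tissue from donors and surrounding gravid colonies, and counting at three and six hours. He should isolate embryos at around four cells, including slow starters, and grow them for at least 36 hours. With about 650 filtered SNPs from larvae and adults, he can run CERVUS at 95% confidence and COLONY, allowing mothers to sire their own young.

For each container, he should multiply total fertilisation by the outcrossed share, noting how many sequenced survivors and mothers support each distance. Counts alone give only an upper limit that could be entirely selfing, so the park's spacing should come from the genotyped curve.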